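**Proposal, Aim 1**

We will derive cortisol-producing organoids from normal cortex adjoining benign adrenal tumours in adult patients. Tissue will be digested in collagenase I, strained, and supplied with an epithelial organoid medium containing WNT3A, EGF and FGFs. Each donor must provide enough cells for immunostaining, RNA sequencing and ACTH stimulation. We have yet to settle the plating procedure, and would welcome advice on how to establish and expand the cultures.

**Review**

The medium comes from one class of organoid, and it will be tempting to import that class's plating method along with it. Yet cells that share growth factors need not share a way of building tissue. Matrix droplets reward single stem cells that proliferate into colonies. Where organoids arise by aggregation of cells with limited growth potential, the matrix is probably an obstacle.

Aggregation is the route that adult adrenocortical cells take. If the applicants default to Matrigel domes, they should expect adherent growth and the loss of most cells on passaging, leaving too little for three assays. They might well fault the donor tissue.

The aim should specify self-assembly in matrix-free suspension. Other matrices haven't been excluded, but this is the method with support. Plates of 24 wells should be coated with 1.6% Pluronic F-127 in PBS for two hours at room temperature and washed twice. About 30,000 cells go into each well, and floating aggregates are retained at feeds every three days. All three assays should be supplied by passage three, since expansion then declines even though the organoids can look well for months. Any larger requirement should be met by starting more wells.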